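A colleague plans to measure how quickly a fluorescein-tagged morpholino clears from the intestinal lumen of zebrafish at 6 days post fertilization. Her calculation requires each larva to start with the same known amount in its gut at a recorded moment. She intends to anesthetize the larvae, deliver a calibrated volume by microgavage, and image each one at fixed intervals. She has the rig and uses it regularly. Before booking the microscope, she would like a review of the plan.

Gavage is the right choice. It would be avoidable work if she only wanted partial gut knockdown during a short challenge. For that purpose, 6-day larvae can simply sit in 20 µM ordinary morpholino for 24 hours beforehand and throughout the challenge, beside siblings in control oligo. Her calculation, however, needs a known amount at a known time. A bath fixes the concentration in the water, but it does not fix how much each larva swallows or when.

She should follow her normal procedure.

1. Use unfed siblings of similar size, so that differences in gut contents do not alter transit.
2. Prepare one oligo solution of known concentration for the whole session.
3. Calibrate the needle by expelling drops into mineral oil and measuring their diameter. The volume is π times the diameter cubed, divided by six, and the amount delivered is that volume times the concentration.
4. Anesthetize each larva in tricaine and position it in methylcellulose, keeping the time under anesthesia consistent.
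5. Guide the needle gently through the mouth and esophagus into the anterior intestinal bulb. Deliver the volume and record that moment as the larva's time zero.
6. Image immediately. Exclude larvae with injury, leakage or regurgitation, since their starting amount is no longer known, and set these rules in advance.
7. Recover each larva in its own well of oligo-free medium, and image at the planned intervals with unchanged settings.
8. Gavage some siblings with vehicle alone to measure background fluorescence. Subtract this background, and express each larva's luminal signal relative to its first image.
9. Recheck the drop size during the session and after any needle change, because a partial clog alters the dose.

This gives her the defined starting amount and starting time that a clearance curve requires. I approve the plan as written, and she should book the microscope.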